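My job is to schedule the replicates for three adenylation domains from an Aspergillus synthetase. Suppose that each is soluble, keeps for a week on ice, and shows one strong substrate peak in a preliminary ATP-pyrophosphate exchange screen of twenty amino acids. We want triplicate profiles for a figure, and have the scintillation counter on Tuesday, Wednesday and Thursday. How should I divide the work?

All three days rest on an indirect signal, and a signal with requirements of its own can leave real activity unrecorded. T cells, for instance, can recognise normal cells yet make hardly any of the cytokine TNFα, probably because making it needs stronger stimulation. Exchange requires adenylation to run backwards. A functional domain can fail it, probably for want of that reversal, and I would then need an overnight hydroxylamine trapping screen.

But that applies to silent domains. All three of mine have clear profiles, so they exchange perfectly well and need no trapping.

I'll run one complete replicate of all three each day, with 5 µM enzyme for two hours at 25 °C. After subtracting blanks, I'll express each signal as a percentage of that domain's highest and plot the means with their spread.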